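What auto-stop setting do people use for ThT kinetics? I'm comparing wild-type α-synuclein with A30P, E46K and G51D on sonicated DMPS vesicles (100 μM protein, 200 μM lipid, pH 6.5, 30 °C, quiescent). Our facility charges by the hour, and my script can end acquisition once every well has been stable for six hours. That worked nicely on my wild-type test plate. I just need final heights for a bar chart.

Stopping when the curves go flat is standard, but here it cannot distinguish finished wells from waiting ones. G51D may do nothing for roughly eight days, and E46K rises in stages with long rests between them. Both can go from dimmer than wild type to upwards of fifty times brighter, so your bars could come out reversed.

Disable auto-stop until 400 h and budget for 600 h. After 400 h, require that every variant has both risen and flattened. For each well, calculate 12 h medians across the latest 100 h and check that their range is under 5% of its total rise. Any new rise resets that clock. This rule is unvalidated, so inspect the traces on a log axis too. At 600 h, either extend or label unresolved wells "still rising" or "not detected".

Lock the gain with wild type below 1% of range, add 0.01% sodium azide and foil-seal a nonbinding plate. Your script cannot see structural changes during plateaus, so take a baseline CD spectrum and reserve wells for CD and electron microscopy at 200, 400 and 600 h.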